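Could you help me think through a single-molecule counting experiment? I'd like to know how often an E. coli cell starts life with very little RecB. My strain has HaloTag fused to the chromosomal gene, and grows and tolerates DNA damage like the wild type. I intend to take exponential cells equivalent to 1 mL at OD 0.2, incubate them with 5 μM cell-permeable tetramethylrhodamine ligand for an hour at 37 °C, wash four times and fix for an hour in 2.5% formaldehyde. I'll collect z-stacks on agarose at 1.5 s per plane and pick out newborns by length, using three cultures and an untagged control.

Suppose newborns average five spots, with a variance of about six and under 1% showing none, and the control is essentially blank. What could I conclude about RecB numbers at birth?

Your untagged control measures false spots, but it can't reveal missed molecules, so my first question is whether enough dye gets in. The envelope and efflux pumps do restrict entry. However, 5 μM in 1 mL is roughly a millionfold excess over the RecB present, and the reaction is fast and irreversible. Even an internal concentration a hundred times lower would label a tag within minutes. For true numbers to be double your counts, half the molecules would have to be missed, which seems unlikely after an hour. A smaller shortfall is plausible, including protein made during the washes.

The other thing the control can't show is loss during imaging. Fixation holds molecules still enough for 1.5 s exposures, but some will bleach during the stack and some will overlap. With five spots in a newborn, I'd roughly expect losses of ten or twenty percent. These errors don't cancel, and they can make the distribution look somewhat narrower relative to its mean. However, like incomplete labelling, they move cells towards lower counts, so they can't explain why empty cells are rare. False spots could, and your blank control excludes those.

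You could therefore conclude that, under these growth conditions, newborns carry about five detectable RecB molecules, probably slightly more in reality, and that fewer than about 1% start with none. A variance of six is close to the Poisson expectation, which gives about 0.7% with none, 4% with one or fewer and 12% with two or fewer, so there is no sign of strong bursting or a sizeable RecB-free subpopulation. Read the actual low-count fractions from your histogram and treat them as approximate upper limits for your length-defined newborns. The wild-type growth and damage tolerance make it reasonable to extend this to the untagged strain.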